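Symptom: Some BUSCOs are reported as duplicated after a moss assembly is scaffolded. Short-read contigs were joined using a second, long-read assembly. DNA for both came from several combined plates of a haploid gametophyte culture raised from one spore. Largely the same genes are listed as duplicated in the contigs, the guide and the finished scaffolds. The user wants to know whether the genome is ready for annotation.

Likely cause: These are probably real paralogs. Many mosses retain genes from old duplications, and BUSCO reports them even though those genes are single-copy in most species of its reference set.

Reasoning: Scaffolding can create false duplicates when the guide holds alternative haplotypes, for example when heterozygous diploid material is exported from Supernova in megabubbles style. In that case, the guide should be replaced with one checked pseudo-haplotype from one individual. This culture, however, descends from a single haploid spore. Combining plates only supplied more of the same genotype, so there were no alternative alleles to be mistaken for loci. The stable list of genes also shows that the joining step did not introduce the copies.

Action: Keep the duplicated genes and continue with repeat masking and annotation. Complete the routine checks for contamination and read support across joins, and report the BUSCO results with the lineage dataset used. Do not purge sequence merely to lower the duplication score, because doing so risks deleting real genes.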